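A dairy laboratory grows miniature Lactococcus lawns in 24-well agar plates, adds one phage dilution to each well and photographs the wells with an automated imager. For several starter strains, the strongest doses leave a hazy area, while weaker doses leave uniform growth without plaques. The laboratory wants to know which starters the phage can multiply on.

Plaques require both progeny and sufficient spread through agar. Their absence therefore means that either could have failed. Haze requires neither, because concentrated lysate can damage cells directly. These starters consequently remain unclassified until progeny are measured.

Infect each in exponential-phase broth culture at about 0.1 phage per cell. Titrate cell-free samples on the propagation strain at zero and 24 hours, then calculate log10(final titre / starting titre). Count a starter as a host if the rise exceeds titration error and any change in a phage-only control in two independent, duplicated experiments.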